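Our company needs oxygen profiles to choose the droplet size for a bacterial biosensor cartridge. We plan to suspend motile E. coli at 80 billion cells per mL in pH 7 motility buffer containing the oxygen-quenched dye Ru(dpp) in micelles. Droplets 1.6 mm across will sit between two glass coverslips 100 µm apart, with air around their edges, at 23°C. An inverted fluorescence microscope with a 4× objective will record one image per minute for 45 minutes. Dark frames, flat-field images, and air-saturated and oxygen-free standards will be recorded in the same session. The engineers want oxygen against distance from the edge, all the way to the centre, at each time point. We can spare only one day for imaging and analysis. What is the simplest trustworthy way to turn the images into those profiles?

My first thought is to subtract the dark frame, divide by the flat field and apply Stern–Volmer using the two standards. That works if oxygen is the only thing changing the brightness, so I need to consider what else might.

The coverslips fix the path length except at the meniscus. Bleaching should be small over 45 brief exposures, and temperature is constant. The cells worry me more. Taking 0.8 billion cells per mL as an optical density of one over a centimetre, I get (80/0.8) × 0.01 cm = 1 across this gap, so scattering will be substantial.

Could standards containing cells, or division by the first frame, cancel that? They could if the cells stayed put. But respiration at this density will probably deplete the interior within minutes, and motile E. coli swim along oxygen gradients. They may form a dense, moving ring, changing the brightness just where the oxygen gradient lies. Neither a flat field nor an anoxic centre would correct that, and one channel cannot separate it from quenching.

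Lifetime imaging would largely avoid the problem, but I would not try to set it up in a day. Transmitted light would reveal a ring, but turning that into a correction needs another calibration. A second dye experiences approximately the same optical disturbance at each place and time.

I would therefore put a spectrally separate, oxygen-insensitive dye in the micelles and record both channels each minute. After dark and flat-field correction, take R as ruthenium divided by reference. Oxygen as a fraction of air saturation is (R₀/R − 1)/(R₀/Rair − 1), where R₀ is the oxygen-free value. Average this in rings from just inside the meniscus to the centre.

I expect an oxygenated rim and a nearly anoxic core, and am fairly confident of that shape, though not of the rim's width. My one precaution is to make both standards with non-respiring cells at the working density and at a lower and higher one, to check that the ratio really cancels scattering.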